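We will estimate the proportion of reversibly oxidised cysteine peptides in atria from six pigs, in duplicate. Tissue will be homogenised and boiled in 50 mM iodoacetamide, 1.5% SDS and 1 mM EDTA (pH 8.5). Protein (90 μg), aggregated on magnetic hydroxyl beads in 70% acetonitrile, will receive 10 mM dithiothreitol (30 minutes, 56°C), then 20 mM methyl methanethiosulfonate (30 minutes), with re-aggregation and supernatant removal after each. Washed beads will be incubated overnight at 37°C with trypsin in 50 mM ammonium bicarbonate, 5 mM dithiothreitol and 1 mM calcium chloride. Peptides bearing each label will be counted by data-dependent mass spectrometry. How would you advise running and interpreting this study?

Leave dithiothreitol out of the trypsin buffer. As written, the study will find almost no peptides bearing the oxidation label, whatever the true state of the atria.

Methyl methanethiosulfonate marks formerly oxidised cysteines through a mixed disulfide, which 5 mM dithiothreitol will cleave overnight. The iodoacetamide thioether survives, so the tissue would appear almost entirely reduced. Digest without reductant, or use an irreversible second label such as isotopically heavy iodoacetamide.

The repeated bead steps are much less worrying. Free thiols are capped in hot SDS with excess iodoacetamide before they meet the beads, so later oxidation cannot reclassify them. Removing the supernatant leaves the second reagent in ample excess, and whole-protein losses should affect both labels much alike.

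After correcting the buffer, confirm label retention with a disulfide-containing standard such as albumin. Search both labels as variable modifications, and report methylthio peptides as a fraction of all labelled cysteine peptides, averaging duplicates to give six values. This estimates the proportion of identified peptides that were reversibly oxidised, rather than occupancy at any one site.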